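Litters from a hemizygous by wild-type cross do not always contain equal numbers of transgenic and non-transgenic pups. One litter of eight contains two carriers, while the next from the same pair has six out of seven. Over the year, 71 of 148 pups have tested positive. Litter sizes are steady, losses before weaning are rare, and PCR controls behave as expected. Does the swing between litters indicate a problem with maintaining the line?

No, this is normal sampling variation, and the line is transmitting as it should. Each pup has an independent 50% chance of inheriting the transgene, so small litters are often lopsided. Two or fewer carriers out of eight will occur in about 14% of litters that size, and six or more out of seven in about 6%. Over roughly twenty litters a year, you should expect several swings like these in one direction or the other.

The annual total is the informative figure. Your 71 of 148 is 48%, just three pups short of the expected 74, and anything from about 62 to 86 would be consistent with chance. Steady litter sizes and rare losses give no hint that carriers are dying, and the PCR controls support your genotyping. There is no reason to retest these litters or replace the pair.

The variation matters mainly for planning:

1. Breed a margin above twice the number of carriers you need. Twenty pups yield ten carriers on average, but reach that number only about 60% of the time, whereas 26 pups give you a better than 90% chance.
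2. Allow a little over twice as many again if you need a single sex, since only a quarter of pups will be suitable.
3. Set up several matings together when you need an age-matched cohort, so that one lean litter does not delay the experiment. The non-transgenic littermates make your best controls.
4. Keep the current breeders until their replacements have been genotyped and proved fertile, because an occasional litter will have no carriers of the sex you want.

A poor litter does not make the next one more likely to be rich in carriers, and choosing breeders from a carrier-heavy litter will not improve transmission. Carry on with the same cross and keep a running tally, judging it over many litters as you have here.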